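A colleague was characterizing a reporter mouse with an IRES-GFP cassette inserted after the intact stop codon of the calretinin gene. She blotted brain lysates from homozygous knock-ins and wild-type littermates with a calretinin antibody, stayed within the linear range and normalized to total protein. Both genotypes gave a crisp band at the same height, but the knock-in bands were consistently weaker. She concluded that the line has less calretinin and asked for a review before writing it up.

Her reading is sound. A weak knock-in band can mislead when a tag is fused to the measured protein, because even a small addition can smear it and lower its signal. With a cleavable fusion, one would run both genotypes with and without protease and rely on the cleaved lanes.

Here, translation of calretinin ends at its normal stop codon, and GFP is made separately. Both genotypes therefore produce identical calretinin, with nothing to remove. She should report the reduction as the ratio of normalized genotype means, with a confidence interval across animals.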